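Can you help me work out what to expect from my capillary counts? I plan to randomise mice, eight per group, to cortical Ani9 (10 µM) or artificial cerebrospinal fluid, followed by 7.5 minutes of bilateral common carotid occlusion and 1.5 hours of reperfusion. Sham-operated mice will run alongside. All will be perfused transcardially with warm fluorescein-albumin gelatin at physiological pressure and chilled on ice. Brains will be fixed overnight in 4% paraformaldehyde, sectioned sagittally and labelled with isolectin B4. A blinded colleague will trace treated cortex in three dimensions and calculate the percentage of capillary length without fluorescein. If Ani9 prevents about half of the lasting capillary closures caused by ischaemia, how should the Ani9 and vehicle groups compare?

Let's imagine that the shams fill beautifully and we still get the wrong answer, then work backwards. We are counting where gelatin went after death, so the vulnerable step is the conversion of flow in life into filling. Early setting, bubbles or low pressure could leave open capillaries empty, but those faults should appear in the shams too. What shams cannot show is a filling failure confined to post-ischaemic vessels, such as narrowed capillaries that passed blood but resist viscous gelatin.

How much would that matter? To mislead us badly, those vessels would have to rival the true closures in length and respond differently to Ani9. Warm gelatin at physiological pressure remains liquid and can enter lumens too narrow for red cells, and we chill only after filling. We might therefore slightly miscount marginal vessels, but wholesale exclusion from patent ones is unlikely. Randomisation should spread ordinary perfusion faults across groups, adding background without manufacturing a drug effect.

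We can also run the error the other way and ask whether perfusion reopens real blockages. It may dislodge some loose stalls, but lasting closures held by contracted pericytes and trapped cells should mostly withstand physiological pressure. Losing a similar fraction in both groups would shrink the absolute difference while preserving the proportional rescue. Meanwhile, isolectin labels the vessel wall whether or not it fills, so closed segments stay in our denominator.

We should therefore expect the most unfilled capillary length with vehicle, the least in shams, and Ani9 about halfway between. It is the excess over sham that halves. For illustration only, if shams show 4% and vehicle shows 24%, Ani9 should give roughly 14%. Closures may empty differing lengths of capillary, so the halving will be approximate, but Ani9 should clearly reduce the percentage without fluorescein.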